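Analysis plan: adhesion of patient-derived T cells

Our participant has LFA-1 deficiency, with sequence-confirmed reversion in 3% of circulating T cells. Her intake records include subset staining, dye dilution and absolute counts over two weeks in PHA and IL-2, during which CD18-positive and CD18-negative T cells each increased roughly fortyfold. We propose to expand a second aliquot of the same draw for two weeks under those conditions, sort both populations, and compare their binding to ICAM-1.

The intake counts show that this participant's positive cells multiply as well as her negative cells under the intended conditions. That matters because rare memory revertants in LFA-1 deficiency can fail to proliferate, leaving a line made almost entirely of deficient cells. In such patients, the work must be done on uncultured cells, and even sorting cannot be relied on to produce a line. Here, growth is already documented for the same draw, stimulus and duration, so we will expand and sort as proposed.

1. We will calculate the input from the number of positive cells the assay requires. Their final fraction is fR / (fR + (1 − f)D), where f is the initial fraction and R and D are the fold expansions of positive and negative cells. Because R and D are about equal, the fraction should stay near 3%. Two million starting T cells should give roughly 2.4 million positives before sorting losses.
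2. We will culture the aliquot for two weeks in PHA and IL-2, with healthy donor cells grown alongside it as an assay reference.
3. At harvest, we will count viable cells and stain for CD18 and T cell subsets. We will sort positive and negative cells from matching subsets, check their purity, and rest them under identical conditions.
4. We will plate equal numbers on ICAM-1-coated and control wells, with and without activation. Wells containing an LFA-1-blocking antibody will establish whether binding is specific.
5. The primary outcome will be the percentage of input cells bound to ICAM-1 after subtracting binding in control wells. We will report the difference between the two populations and the variation among replicate wells, identifying those wells as technical replicates.

Our conclusions will describe the expanded T cells of this one participant.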